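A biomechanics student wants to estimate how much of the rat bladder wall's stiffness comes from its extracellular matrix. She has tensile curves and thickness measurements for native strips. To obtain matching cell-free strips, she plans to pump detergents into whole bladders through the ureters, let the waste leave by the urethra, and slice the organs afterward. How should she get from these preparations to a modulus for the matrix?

Start from stress = force / (width × thickness). Force depends on the surviving matrix, and thickness enters directly, so processing must preserve both.

During perfusion, lumen pressure above ambient equals flow multiplied by outlet resistance. A narrow urethra therefore makes the bladder fill. Fluid turnover time equals retained volume divided by flow, so filling also slows the removal of debris. This mechanism is unconfirmed, but filled bladders do thin, lose roughly half their collagen and keep two to three times more DNA. Their modulus would reflect processing damage.

Both pressure and retained volume fall when the outlet is wide. Hence, cut off the apex before perfusing.

Using frozen and thawed bladders, supply both ureters at 3 ml/min with 1% Triton X-100 (6 hours), deionized water (1 hour), 1% SDS (2 hours) and deionized water (24 hours). Enlarge the cut if swelling appears.

Verify that nuclei are absent and that thickness, collagen and glycosaminoglycans are near native. Only then take the stress-strain slope, over the same strain range for both kinds of strip.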